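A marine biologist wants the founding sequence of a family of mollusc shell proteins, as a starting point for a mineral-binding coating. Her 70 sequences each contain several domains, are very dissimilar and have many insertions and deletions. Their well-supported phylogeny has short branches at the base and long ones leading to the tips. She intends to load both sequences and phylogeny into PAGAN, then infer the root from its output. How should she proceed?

Question 1. Does a trustworthy phylogeny ensure a better root when it guides the alignment?

No. In simulated families that are similarly divergent, gappy and star-like, the true tree lowers near-root accuracy with PAGAN and Clustal Omega, even as it raises accuracy at almost every other node. With PRANK it helps throughout. For a root, the default is therefore to give PRANK the tree and let the other two work without it.

Question 2. Which aligner should be her first choice?

She should choose MAFFT E-INS-i. That mode and L-INS-i recover the deepest ancestors best, ahead of PRANK and PAGAN, and E-INS-i is the one suited to several domains. The ranking comes from simulation and serves as her working assumption for real shell proteins.

Question 3. How does she get from the alignment to a candidate for the coating?

She leaves the E-INS-i alignment unedited and passes it to FastML with her phylogeny. She selects marginal reconstruction, maximum-likelihood indels and a nongap probability cut-off of 0.50, and takes that root sequence forward.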